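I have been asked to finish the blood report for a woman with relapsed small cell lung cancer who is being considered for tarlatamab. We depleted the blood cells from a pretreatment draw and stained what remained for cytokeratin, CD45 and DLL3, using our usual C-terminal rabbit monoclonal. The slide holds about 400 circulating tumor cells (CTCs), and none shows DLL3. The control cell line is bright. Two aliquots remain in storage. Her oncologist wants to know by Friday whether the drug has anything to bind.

A blank slide like this arises when the antibody finds too little of its own epitope. Ours recognizes DLL3's cytoplasmic tail, whereas tarlatamab binds outside the cell. Her cells may make little DLL3, or they may splice the tail differently while keeping the drug's binding site. The bright control says nothing about her splicing, and counting another 400 cells would not separate these possibilities.

First, I will confirm the epitope and obtain an extracellular antibody, preferably matched to the drug's site, and validate it with our fixation.

Second, I will reserve one depleted aliquot for RNA. I will also review the images for CD45-negative cells that carry only DLL3, since positive CTCs often lack cytokeratin.

Third, I will set background with healthy donor blood and divide DLL3-positive CTCs by all CTCs. The 25% cutoff is provisional and needs revalidation for a new antibody.

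Fourth comes the work that matters most. I will stain the other aliquot for the extracellular domain without permeabilizing it. I will also amplify and sequence the tail-encoding region of the transcript beside a control that stains positive, because total transcript counts cannot distinguish isoforms.

Finally, I will read the two checks together. Surface staining with altered tail splicing would support a false negative. Two negative stains with little transcript would support low expression in these cells. Evidence for the splicing explanation is thin, and this follow-up is not clinically validated. A low score is still unfavorable on average.

If the checks are unfinished on Friday, I will write: "DLL3 cytoplasmic epitope not detected on CTCs. The extracellular domain was not assessed, so tarlatamab binding is undetermined. Expression may be low, but a splice variant retaining the binding site is not excluded." She should not be denied treatment on this stain alone.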